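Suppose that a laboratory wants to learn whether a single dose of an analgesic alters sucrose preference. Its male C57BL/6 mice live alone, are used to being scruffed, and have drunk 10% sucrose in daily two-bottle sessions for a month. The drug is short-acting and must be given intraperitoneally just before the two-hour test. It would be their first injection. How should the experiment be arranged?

Wariness of a new taste is the usual concern, but a month of sucrose removes it.

Less obviously, the outcome is normalised to a quantity that the procedure may alter. Whenever reference and signal respond unequally, normalising introduces error. Chemists overestimate chlorine in this way when phosphorus suppresses their reference ions more than their chlorine signal.

Here the reference is total drinking, and it errs upward. An unfamiliar injection, even of saline, makes these mice take more water but much the same sucrose. Preference falls, and the analgesic could be blamed.

The laboratory should therefore rehearse the injection itself. After three or four sessions recording drip-corrected volumes, it should inject vehicle before each session on consecutive days, because alternate-day practice can leave the response intact. Readiness is judged by water intake, with three successive injected sessions in the uninjected range as a sensible but untested rule. Those sessions provide the baseline, and drug and vehicle groups are tested the next day.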